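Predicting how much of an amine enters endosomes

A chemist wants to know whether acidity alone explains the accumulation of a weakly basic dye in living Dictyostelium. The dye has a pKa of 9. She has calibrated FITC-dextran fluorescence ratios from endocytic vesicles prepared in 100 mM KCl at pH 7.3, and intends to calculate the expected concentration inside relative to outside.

Assume that only the neutral base crosses the membrane, so its concentration is equal on both sides. Each side also holds 10^(pKa − pH) times as much protonated base. Adding the two forms gives:

Inside/outside = [1 + 10^(pKa − pH inside)] / [1 + 10^(pKa − pH outside)].

For this dye, that approximates 10^(pH outside − pH inside). An upward drift of 0.3 units inside therefore halves the prediction.

Now, the FITC ratio records the original pH plus any drift during isolation. Chilled vesicles without ATP cannot replace escaping protons, and external cations probably encourage that escape by exchange. Beyond about 25 mM monovalent ions, alkalinization and aggregation can follow. Her calculation could thus understate trapping and falsely suggest another mechanism.

It follows that osmotic support should be uncharged. She should isolate afresh in 210 mM sucrose and 20 mM HEPES/Tris, pH 7.3, containing 6 mM K₂SO₄, 6 mM NaCl, 1 mM MgCl₂ and 1 mm fresh dithiothreitol. Protection must be continuous, as later ATP may not undo the drift.

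The evidence is inconsistent, so she should measure pH against isolation salt at fixed osmolarity before using the formula.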